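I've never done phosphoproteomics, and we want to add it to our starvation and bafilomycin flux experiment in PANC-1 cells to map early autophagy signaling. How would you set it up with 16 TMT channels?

I'd run four conditions with four independent biological replicates in one TMTpro 16-plex: fed, fed plus bafilomycin, starved, and starved plus bafilomycin. Use 1 h in EBSS and 100 nM bafilomycin, with matched DMSO. A single plex needs no bridge channel. If timing matters more, use fed, 15, 30 and 60 min starvation instead, and keep bafilomycin for the blots.

Talk to your mass spec core first, then pilot the treatment, checking for loss of phospho-ULK1 S757 and phospho-S6K. Grow one 15 cm dish per sample to about 75% confluence, and give fed controls a matching medium change. Rinse quickly in cold PBS and lyse immediately in 8 M urea with phosphatase inhibitors, without heating. Harvest each replicate as a complete set so handling doesn't track with treatment.

Digest 200 µg per sample with Lys-C and trypsin, desalt, and label in HEPES, since Tris consumes the reagent. Confirm over 95% labeling before pooling. Keep about 5% for the total proteome, enrich the rest on Fe-NTA, and fractionate at high pH into about 12 fractions. SPS-MS3 reduces ratio compression, while MS2 gives more identifications.

Analyze sites with localization probability above 0.75 in limma, correcting for protein abundance. Take the starvation response from the DMSO channels, since bafilomycin itself can raise Beclin 1 S90 phosphorylation, possibly through oxidative stress. That may not hold at 1 h in PANC-1 or for other sites, so test fed plus bafilomycin against fed separately. Save lysate for LC3 and Beclin blots, because individual low-abundance sites are often missed.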